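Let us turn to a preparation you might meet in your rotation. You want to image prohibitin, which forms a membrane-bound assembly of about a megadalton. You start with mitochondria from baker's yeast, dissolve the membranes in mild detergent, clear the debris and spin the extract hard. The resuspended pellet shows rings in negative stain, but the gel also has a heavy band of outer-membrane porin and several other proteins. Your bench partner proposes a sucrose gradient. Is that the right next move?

Yes, it is. Now, an abundant outer-membrane protein in a ring preparation may remind you of a problem in Gram-negative bacteria. There, scraps of peptidoglycan are thought to tie OmpA-like proteins into large particles that follow the target through a gradient. The remedy is to treat the detergent-extracted pellet with lysozyme and EDTA, then spin it down again.

But look at what we started with. These are yeast mitochondria. Despite their bacterial ancestry, they have no peptidoglycan, so there is no such scaffold to digest. The porin is simply abundant, and some of it has come along in trapped liquid or incompletely dissolved membrane.

So keep your sample cold, make sure there is enough detergent, and give it a short clearing spin. Layer it on a sucrose gradient containing that detergent. Solubilized porin should stay nearer the top while the rings move farther down. Run the fractions on a gel, remove the sucrose from the promising ones, and make grids. Finally, confirm by mass spectrometry that your main bands really are prohibitin.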